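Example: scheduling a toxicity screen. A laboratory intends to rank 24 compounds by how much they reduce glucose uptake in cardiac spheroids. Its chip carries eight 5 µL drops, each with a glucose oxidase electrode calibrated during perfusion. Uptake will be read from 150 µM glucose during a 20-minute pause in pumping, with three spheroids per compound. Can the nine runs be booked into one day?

The timetable assumes that a calibration survives a change in how the liquid is renewed. Where an instrument senses a by-product of its target, ending the washout lets that by-product pile up and pass for more target.

These electrodes sense hydrogen peroxide, and a few micromolar can rival the signal from 150 µM glucose. Healthy spheroids could then appear to consume almost nothing, leaving little contrast with damaged ones.

Book a pilot first, because some setups are barely affected. Fit each drop with an enzyme-free, hydrogel-coated electrode, and leave some drops without tissue. Short runs are acceptable if enzyme-free current is minor and the tissue-free drops read true after allowing for evaporation.

If peroxide contributes heavily, one day will not suffice. Both species must be modelled, with glucose depletion taken from a two-exponential fit to evaporation-corrected current, and separating the exponentials usually takes hours per run. Reserve a stopped-flow, peroxide-only run to identify the clearance exponent. In either schedule, keep places for tissue-free drops and calibrate before and after every run, since peroxide degrades the enzyme.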